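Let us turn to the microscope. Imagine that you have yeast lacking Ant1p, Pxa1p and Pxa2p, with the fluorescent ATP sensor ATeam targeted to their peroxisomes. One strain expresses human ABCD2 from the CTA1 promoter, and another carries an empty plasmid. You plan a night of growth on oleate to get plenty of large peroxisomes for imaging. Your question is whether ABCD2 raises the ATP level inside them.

Think about what you have just fed those cells. Oleate becomes oleoyl-CoA, which ABCD2 readily carries and which apparently competes with ATP. You could get beautiful images while suppressing the very activity you came to see. A different detector cannot fix that, and neither can you count on washing. Would an ABCD1 control alert you? It would not, because ABCD1 favours longer chains and keeps working.

So accept weaker induction, and grow both strains overnight at 28°C on 2% ethanol, with neither oleate nor Tween 80, an oleate ester. Then image them in MES with 2% glucose. Correct for background, take the 527/475 nm emission ratio, and subtract the ratio from a sensor that cannot bind ATP. Compare the strains, using a cytosolic sensor to make sure that their cytosolic ATP is similar.

I should add that the case for ABCD2 rests on octanoate oxidation in whole cells, so your imaging tests a prediction. Include sister cultures with oleate added. If competition is the explanation, the gap between the strains should narrow.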